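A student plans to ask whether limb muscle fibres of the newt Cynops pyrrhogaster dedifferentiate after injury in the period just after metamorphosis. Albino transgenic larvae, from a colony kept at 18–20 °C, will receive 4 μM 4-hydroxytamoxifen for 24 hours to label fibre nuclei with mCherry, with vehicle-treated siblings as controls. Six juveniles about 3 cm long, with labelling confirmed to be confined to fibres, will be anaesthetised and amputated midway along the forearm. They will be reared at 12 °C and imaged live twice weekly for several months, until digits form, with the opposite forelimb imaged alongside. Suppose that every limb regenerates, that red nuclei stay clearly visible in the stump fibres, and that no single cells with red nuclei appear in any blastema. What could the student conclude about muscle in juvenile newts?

The result depends on whether a red nucleus leaving a fibre would be seen, so I would follow the label. Tamoxifen switches the reporter on permanently in some larval fibre nuclei. Nuclei added during later growth may borrow mCherry from their neighbours without carrying the switched gene, and would fade after leaving. That reduces the traceable fraction, but these animals are barely past metamorphosis, and there is little reason for only the newer nuclei to respond. Provided the reporter's promoter stays active outside muscle, descendants of recombined nuclei will keep making mCherry as they divide.

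Those cells must then be seen in the blastema. A few deep or dim ones could escape live imaging, but the limb is tiny and albino, the stump nuclei remain visible, and twice-weekly imaging is frequent relative to such slow regeneration. A substantial contribution is unlikely to be missed in all six animals. Fibres that fragment and then die or stay in the stump could go unnoticed, however.

The cold also deserves thought, since 12 °C is well below the colony temperature. To mislead, it would have to block fibre dedifferentiation almost completely while allowing wound healing, cell migration, proliferation and digit formation. This temperature is within the species' natural range, and general slowing is much more likely than such a selective block. Following each limb until digits form allows for that delay.

The student could reasonably conclude that, under these conditions, newly metamorphosed juveniles regenerate their forelimbs without a detectable contribution of dedifferentiated fibre cells to the blastema. New muscle probably comes from satellite cells, although this experiment does not trace them. The report should state the temperature and the fraction of fibres labelled, and should not claim that the fibres are incapable of dedifferentiating or that older newts behave the same way.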